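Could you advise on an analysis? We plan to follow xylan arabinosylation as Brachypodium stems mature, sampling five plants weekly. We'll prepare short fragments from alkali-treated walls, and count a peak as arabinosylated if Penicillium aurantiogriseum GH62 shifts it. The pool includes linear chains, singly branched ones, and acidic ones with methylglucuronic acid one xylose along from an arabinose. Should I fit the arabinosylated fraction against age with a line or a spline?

Before choosing, look at how that fraction is defined. One reagent decides membership for a mixed set of structures. If it responds to only some, a change from one structure to another will masquerade as a loss. Genomicists meet this when they search for two copies of a protein's DNA motif and miss tightly spaced pairs, where one half prefers different bases.

Your acidic fragments are the ones at risk of being overlooked. If they become commoner with age, either curve could show arabinosylation falling when it is steady.

That GH62 can leave arabinose untouched when the xylose next door carries methylglucuronic acid or another arabinose, even with 2 μM enzyme for 24 hours. GH51 can still take it off. Not every lab sees the same pattern, so verify it with known isolated and crowded substrates.

Then run undigested, GH62 and GH51 aliquots at every age. Class peaks shifted by both as probably isolated, and those shifted only by GH51 as probably crowded. Peaks resisting both may lack arabinose or have it capped. Plot the two sensitive classes separately, and choose your model from their sum.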